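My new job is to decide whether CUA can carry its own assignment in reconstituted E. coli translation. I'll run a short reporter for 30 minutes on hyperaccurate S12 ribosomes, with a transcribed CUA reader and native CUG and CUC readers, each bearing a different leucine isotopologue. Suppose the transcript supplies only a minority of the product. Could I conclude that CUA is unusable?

I'd be judging one component while others bid for the machinery it needs. A capable component looks feeble whenever a stronger one takes its turns. Certain transporters seem unable to bring ATP into yeast peroxisomes after growth on oleate, probably because an oleate derivative keeps them busy. Grow the cells on ethanol and activity appears.

For me, the contested machinery is the ribosome waiting at CUA, and the likely occupant is the native CUG reader, probably strengthened by its modifications. A low share would show only that my transcript loses in this company. I could end up discarding a usable codon.

Nor do the S12 ribosomes exclude that explanation. Opposite a codon's final A, they refuse an anticodon G but still accept C. Replacing just the broad wobble reader leaves an uneven contest, and transcribing every competitor gives a cleaner split. I'll make all three as transcripts, confirm equal charged amounts by mass spectrometry, and repeat at 5 µM each on the same ribosomes. If its intended reader then dominates, CUA stays.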